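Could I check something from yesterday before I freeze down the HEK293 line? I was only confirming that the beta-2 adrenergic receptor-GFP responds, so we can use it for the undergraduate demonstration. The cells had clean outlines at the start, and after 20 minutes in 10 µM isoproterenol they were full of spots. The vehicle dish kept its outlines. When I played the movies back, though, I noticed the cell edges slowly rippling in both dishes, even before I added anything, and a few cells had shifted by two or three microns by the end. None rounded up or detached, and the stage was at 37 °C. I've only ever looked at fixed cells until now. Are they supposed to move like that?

Yes, healthy HEK293 cells move like that at 37 °C. The rippling is membrane ruffling, driven by actin at the cell edge, and a shift of two or three microns in 20 minutes is ordinary.

Spots with isoproterenol and preserved outlines with vehicle are just what you wanted to see, so go ahead and freeze the line from an untreated, actively growing flask.

Keep yesterday's movies, too. The students may enjoy the ruffling, and you'll have a backup on demonstration day.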